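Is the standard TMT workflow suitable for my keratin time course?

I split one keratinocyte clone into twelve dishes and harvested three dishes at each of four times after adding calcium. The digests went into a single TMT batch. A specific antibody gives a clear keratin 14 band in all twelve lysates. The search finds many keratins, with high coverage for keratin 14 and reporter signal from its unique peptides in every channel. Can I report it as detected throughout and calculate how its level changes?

Yes, the standard workflow suits this experiment.

Signal in every channel is misleading when a batch mixes samples that have a protein with samples that lack it. The negative channels can then show nearly all its peptides, an effect attributed to co-isolation and reporter interference. Presence has to be judged against known negatives in that batch and confirmed independently. Your specific antibody already shows keratin 14 in every lysate, so there is no negative channel to be mistaken for a positive. You can go straight to quantification.

1. Filter the search to a 1% false discovery rate, and require at least two unique peptides for the identification.

2. Quantify with peptides unique to keratin 14, because shared ones blend its behaviour with that of other keratins. Check that your software has not discarded it as a listed contaminant.

3. Apply the isotope impurity corrections supplied with your reagent lot. Remove spectra with weak reporter signal or heavy co-isolation, using your facility's normal settings.

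4. Normalise the channels using the overall protein signal, so that small loading differences do not look like regulation.

5. Combine the retained peptide intensities into one value per dish, and take base-two logarithms. Check that the individual peptides broadly follow the same trend.

6. Fit a linear model with harvest time as a factor and dishes as replicates. The log fold change is the mean at a given time minus the mean at the first harvest. Give confidence intervals, and adjust for multiple testing if you examine many proteins or contrasts.

Report keratin 14 as detected throughout, citing the blot alongside the peptide evidence. As in any TMT experiment, interference can compress ratios, so real changes may be somewhat larger than your estimates. You do not need to add a knockout channel to answer this question.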